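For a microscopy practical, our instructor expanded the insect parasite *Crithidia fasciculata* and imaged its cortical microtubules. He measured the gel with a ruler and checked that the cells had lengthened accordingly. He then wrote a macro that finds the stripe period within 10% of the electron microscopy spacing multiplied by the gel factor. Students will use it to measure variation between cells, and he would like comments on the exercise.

The macro assumes that microtubule spacing grows as much as the gel does, and matching cell lengths cannot establish that. In the related *Trypanosoma brucei*, a 4.7-fold gel gives corset periods around 300 nm, nearly 30% above prediction. A 10% tolerance would exclude such a peak and hand students plausible but wrong values.

Before class, he should pick about ten flat patches close to the coverslip and average just the slices containing the cortical layer. He should examine their Fourier transforms across the stripes, covering 0.8–2 times the predicted period, and convert the dominant band's edges using period = 1/frequency. An inverse transform of that band should restore the stripes, and one of the remainder should largely lose them. Only then should he narrow the macro around the measured mean, leaving room for differences between patches.

The trypanosome correction cannot be borrowed, since the size and direction of any mismatch depend on species and protocol. Students should report both the gel factor and the apparent local factor, which is their period divided by native centre-to-centre spacing.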